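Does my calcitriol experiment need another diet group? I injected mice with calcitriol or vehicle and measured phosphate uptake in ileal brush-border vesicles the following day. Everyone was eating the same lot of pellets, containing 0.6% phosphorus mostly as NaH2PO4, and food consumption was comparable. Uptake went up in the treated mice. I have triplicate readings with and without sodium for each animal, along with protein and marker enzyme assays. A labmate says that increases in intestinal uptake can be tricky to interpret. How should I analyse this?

Go ahead with a straightforward comparison of calcitriol against vehicle, and keep the diet you have.

Your labmate may be thinking of experiments in which dietary phosphate itself is the treatment. Adding more NaH2PO4 to one group's food also makes it more acidic, and a sodium chloride control leaves that difference in place. In that setting, you should match diet pH using monobasic and dibasic salts before attributing increased uptake to phosphate. The evidence that acidity causes such increases is slim, and labs get differing results, so if you ever vary phosphate, check by running acidic and matched feeds together.

Your groups ate the same pellets in comparable amounts. Whatever acid the food supplied, both received it, and the thing you varied was the injection. I would proceed as follows.

1. Check that marker enzyme enrichment is similar between groups, so that cleaner membranes are not being mistaken for faster transport.

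2. Subtract the filter blanks, convert counts to phosphate using the specific activity of your uptake solution, and divide by protein and incubation time. The incubation should fall within the initial linear period.

3. Average the triplicates, then subtract the sodium-free value from the value with sodium. This gives one sodium-dependent rate per mouse.

4. Plot the individual mice and estimate the difference between groups with a confidence interval. Welch's t-test is reasonable for two independent groups with roughly normal values. If you prepared vesicles over several days, account for the day in your analysis.

5. Report the dose, sampling interval, feeding schedule, phosphorus content and phosphate salt, so that others can reproduce the conditions.

If the analysis supports the increase, you can say that calcitriol raised sodium-dependent ileal phosphate uptake in mice on this diet. That agrees with the hormone's established action. Keep the claim to transport across the brush-border membrane, since vesicles do not measure paracellular absorption.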